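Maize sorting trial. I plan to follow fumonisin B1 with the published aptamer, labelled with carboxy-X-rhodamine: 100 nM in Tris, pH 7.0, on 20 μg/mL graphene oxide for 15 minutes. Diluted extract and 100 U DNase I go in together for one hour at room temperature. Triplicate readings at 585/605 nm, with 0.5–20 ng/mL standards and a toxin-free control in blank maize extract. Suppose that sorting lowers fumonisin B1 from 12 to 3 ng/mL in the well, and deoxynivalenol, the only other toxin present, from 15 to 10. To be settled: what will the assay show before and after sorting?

In molar terms, your fumonisin B1 falls from about 17 to 4 nM, against 100 nM aptamer, while deoxynivalenol falls from about 51 to 34 nM. Deoxynivalenol is therefore in three- to eightfold excess, so it is worth asking whether it could release the probe. However, it is a compact, neutral molecule, quite unlike the long, charged fumonisin that the aptamer was selected against. At 15 ng/mL it is also over a thousandfold below the graphene oxide by mass, far too little to displace DNA. Even a generous 10% cross-response by mass would give readings of 13.5 and 4, a 70% fall instead of 75%, and the real response is probably much smaller.

The other concern is that DNase recycles the toxin and also releases some dye without it, so the probe could run low. Adsorption largely protects the aptamer, though, and both samples lie inside standards that share the same matrix, enzyme and hour. Any background or flattening will be reflected in that curve.

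Expect clearly lower fluorescence after sorting, with both samples above the toxin-free control, reading back as about 12 and 3 ng/mL, a 75% reduction. Raw fluorescence will probably fall less than fourfold because of background, and the deoxynivalenol change should not register.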